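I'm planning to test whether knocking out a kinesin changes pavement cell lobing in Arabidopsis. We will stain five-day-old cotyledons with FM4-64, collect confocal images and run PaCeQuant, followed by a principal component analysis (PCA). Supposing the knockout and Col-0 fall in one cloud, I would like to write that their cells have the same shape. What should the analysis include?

You will need a second measurement before writing that sentence. PaCeQuant often yields smaller, less lobed cells than semi-manual outlining of the same images, and a mutant that is more lobed by hand can share a PCA cloud with wild type. The methods are related nonlinearly, so a constant correction won't help.

1. Decide how large a shape difference would matter. A workable design is 2–3 biological replicates, each with at least 60 cells from at least 7 plants per genotype.

2. Have someone disguise the filenames. Draw a diagonal across every field and outline each in-focus cell that crosses or touches it. This is the essential step, because it selects cells independently of the software.

3. Record area, circularity (4π × area / perimeter²) and solidity (area / convex hull area). The last two generally fall as lobing increases.

4. Test each against Col-0 separately, with plants as replicates, and calculate confidence intervals.

5. Where the methods disagree, establish which is more accurate by tracing every complete cell in a few images per genotype and matching them to the automated outlines. If the software is skipping or dividing large, deeply lobed cells, you will see it here. If the diagonal is favoring large cells, its sample will run larger than the complete set. Note differently drawn borders too.

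6. Apply the same circularity test and PCA, with the same parameters, to the complete hand set and the automated set. If PCA is obscuring a modest shift, the single test can show a difference where the plot shows overlap.

7. If the automated outlines turn out to be faulty, try using the diagonal sample for area, circularity and solidity, retaining automated lobe number and width for properly outlined cells.

Describe the knockout's lobing as unchanged only if the intervals from step 4 exclude the difference you chose in step 1.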